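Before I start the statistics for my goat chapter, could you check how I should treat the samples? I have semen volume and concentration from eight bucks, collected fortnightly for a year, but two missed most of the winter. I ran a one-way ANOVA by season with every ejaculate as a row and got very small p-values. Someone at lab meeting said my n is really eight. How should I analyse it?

Use a linear mixed model with buck as a random effect. Your colleague is essentially right: you have eight independent animals, measured repeatedly, and your ANOVA treats all the ejaculates as independent. The repeats are still valuable, because each buck acts as his own control, so the seasonal effect may well hold.

1. Keep one row per ejaculate, with buck, date and season. Plot each buck over time to see whether they share a pattern.

2. Fit season as a fixed effect, with random effects for buck and buck by season. In R, with lmerTest loaded, use lmer(volume ~ season + (1 | buck) + (1 | buck:season), data = goats), and repeat for concentration. The second random term tests season against how consistently the bucks respond. Add (1 | date) if they were collected on the same days.

3. Check the residuals and log-transform if their spread rises with the mean. If successive collections remain correlated, use nlme with a continuous-time autoregressive structure, corCAR1.

4. Test season with Kenward-Roger degrees of freedom in the lmer model, which suit small samples. Use emmeans for seasonal means, 95% confidence intervals and Tukey-adjusted comparisons.

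5. Keep the two incomplete bucks, since the model handles unequal numbers. However, if they missed winter through illness or refusal to mount, your winter means could be too favourable. Rerun with the six complete bucks and report whether the conclusion changes, though this cannot exclude that bias.

If the model gives you trouble, average each buck within each season and run a repeated-measures ANOVA on the complete animals. This loses some information but is easy to defend.

In the chapter, give the numbers of both bucks and ejaculates per season, and describe the results as seasonal differences in that year, since one year cannot separate season from ageing or management changes.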